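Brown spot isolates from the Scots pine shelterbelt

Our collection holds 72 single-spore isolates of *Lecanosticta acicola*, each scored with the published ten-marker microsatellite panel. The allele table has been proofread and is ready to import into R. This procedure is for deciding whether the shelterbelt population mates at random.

1. Keep the more reliably scored of MD1 and MD11, and likewise of MD6 and MD10, plus the other six. In the reference assembly, MD1 contains MD11 and MD6 overlaps MD10, leaving at most eight independent loci.
2. Rebuild genotypes from those eight, then clone-correct. Removing duplicate isolates cannot remove physical linkage, which raises the association index r̄d even under random mating.
3. Run poppr's `ia` with 999 permutations, then repeat with the omitted partners substituted. The conclusion should hold whichever partner you keep.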